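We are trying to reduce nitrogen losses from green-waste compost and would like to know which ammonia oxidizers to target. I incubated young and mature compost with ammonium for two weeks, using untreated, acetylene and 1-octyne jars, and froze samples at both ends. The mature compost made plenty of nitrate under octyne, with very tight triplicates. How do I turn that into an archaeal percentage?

Hold off on the percentage, because bacteria that escape octyne would be counted as archaea, however well your triplicates agree. Escape can be substantial in sediment, and compost needs its own check. Run amoA qPCR for both groups on your frozen material. If bacterial copies climbed while octyne jars accumulated nitrate, inhibition was incomplete. In that case, model growth and nitrate across all jars, estimate the surviving bacterial activity separately for each compost, and take percentages from the fitted uninhibited rates. For now, treat the octyne-to-control ratio as an upper limit on the archaeal share.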